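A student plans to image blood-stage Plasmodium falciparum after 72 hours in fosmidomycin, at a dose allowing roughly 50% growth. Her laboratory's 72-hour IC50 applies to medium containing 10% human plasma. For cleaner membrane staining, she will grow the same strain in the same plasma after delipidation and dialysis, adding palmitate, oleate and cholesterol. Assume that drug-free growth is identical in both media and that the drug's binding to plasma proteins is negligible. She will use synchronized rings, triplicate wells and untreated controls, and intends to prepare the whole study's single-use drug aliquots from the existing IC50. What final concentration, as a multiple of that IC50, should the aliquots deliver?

Can the old IC50 carry over? Protein binding is negligible, so the free drug concentration should be unchanged. Drug-free growth is identical, so the parasites are not simply sicker. The strain and exposure time also match. That points toward one times the IC50.

But what does plasma supply besides membrane material? Its lipid fraction carries isoprenoid compounds. Delipidation should strip these out, and dialysis removes small metabolites too. Palmitate, oleate and cholesterol do not replace them. The parasite cannot turn cholesterol back into prenyl precursors.

Does that matter for this drug? Fosmidomycin blocks isoprenoid precursor synthesis in the apicoplast, and loss of protein prenylation is a major part of how it kills. External prenols such as geranylgeraniol can partly rescue treated parasites for a time. So ordinary plasma may soften the drug's effect, and the existing IC50 would include that protection. I do not know whether her plasma supplies enough for a large shift.

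Doesn't equal growth rule this out? No. Untreated parasites make their own isoprenoids and would not miss an outside supply. The loss would show only once synthesis is blocked. Her untreated controls could look perfect while all three treated wells fall far below half growth. She would then be imaging much more damaged cells than intended, with every aliquot already made.

I think it more likely than not that the right dose is below one times the existing IC50, but these facts cannot fix the multiple. She should first run one 72-hour dilution series in both media side by side, using the same synchronized rings and extending well below the old value. The aliquots should then deliver the IC50 measured in the delipidated, supplemented medium.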